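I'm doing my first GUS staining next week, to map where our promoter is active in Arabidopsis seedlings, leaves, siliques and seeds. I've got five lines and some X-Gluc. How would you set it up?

I'd stain all five lines alongside wild type and a known positive, such as 35S:GUS, starting with about ten seedlings each.

1. Prepare 50 mM sodium phosphate at pH 7, 10 mM EDTA, 0.1% Triton X-100 and 2 mM each of potassium ferricyanide and ferrocyanide. Just before use, add X-Gluc to 1 mg/ml from a stock in dimethylformamide.
2. Harvest into ice-cold 90% acetone for 20 minutes, then rinse in buffer without substrate. Slit siliques and cut large leaves. For mature seeds, imbibe briefly and separate embryos from their coats, which block the substrate.
3. Cover with stain and vacuum infiltrate for 15 minutes.
4. Incubate sealed at 37°C in darkness, checking at one, two and four hours, then overnight.
5. Wash in 70% ethanol until the chlorophyll has gone, and photograph in 50% glycerol. Developing seeds clear better in chloral hydrate.

If staining is weak, lower both iron salts to 0.5 mM. If it spreads, raise them to 5 mM and stop earlier. Trust patterns shared by at least three independent lines, since insertion site affects expression. Blue confined to cut edges usually means poor penetration.

A 24-well plate makes handling easy, because you can change solutions without bruising the tissue.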